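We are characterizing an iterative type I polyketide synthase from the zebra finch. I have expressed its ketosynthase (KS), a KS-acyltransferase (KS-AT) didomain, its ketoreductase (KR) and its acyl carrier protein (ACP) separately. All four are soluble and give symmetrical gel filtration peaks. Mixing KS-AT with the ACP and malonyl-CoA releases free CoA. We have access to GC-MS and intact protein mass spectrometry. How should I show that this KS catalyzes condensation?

The usual approach pairs the KS with only its own ACP, and that can give a complete false negative. An excised carrier may accept malonate yet yield nothing, whatever linker length, temperature or incubation time you choose. Your CoA signal does not even establish loading, because the AT also hydrolyzes malonyl-CoA. Put a naturally free-standing carrier into your very first assay.

1. Obtain *E. coli* holo-ACP to run beside the finch ACP. Check phosphopantetheinylation of both by mass spectrometry and equalize their holo concentrations.
2. Confirm KS priming and malonyl loading by mass, including a no-AT control for self-loading. Repeat your CoA measurement without ACP. If priming or loading fails, supply active AT, or make acetyl-ACP and malonyl-ACP from apo-ACP and the matching acyl-CoA with the transferase Sfp.
3. For each carrier, combine 100 µM ACP, 5 µM KS or KS-AT, 5 µM KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH in 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol. Leave 50 µL at room temperature for three hours.
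4. Release the product with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, dry and silylate, then identify 3-hydroxybutyrate by GC-MS against a standard.
5. Check that omitting KS or adding cerulenin suppresses the peak. An active-site cysteine-to-alanine KS mutant controls for contaminating host synthases.

If only the bacterial carrier gives product, your KS is competent and the excised ACP is implicated. That establishes one condensation, without revealing the native rate or final product. Such rescue is known from just one bird enzyme, so let your paired reactions decide.

Two blanks are inconclusive. Check that the KR reduces each acetoacetyl-ACP, and consider leaving the ACP tethered. The KS fragment could itself be at fault, so try the full-length synthase too.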